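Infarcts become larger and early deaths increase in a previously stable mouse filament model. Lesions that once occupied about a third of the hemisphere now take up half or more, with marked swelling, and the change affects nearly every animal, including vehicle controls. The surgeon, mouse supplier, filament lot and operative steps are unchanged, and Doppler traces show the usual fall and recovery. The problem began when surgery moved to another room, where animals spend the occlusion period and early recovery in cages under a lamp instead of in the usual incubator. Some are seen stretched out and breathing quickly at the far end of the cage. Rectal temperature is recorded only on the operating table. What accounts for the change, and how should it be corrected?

The mice are almost certainly overheating under the lamp. Stretching out and breathing quickly at the far end of the cage are signs of heat stress, and an extra 1 to 2 °C during ischaemia or early reperfusion can increase infarction, swelling and mortality. Readings on the operating table miss this period entirely.

Bring back the incubator at its previous setting, typically 30 to 32 °C, and verify it with a separate thermometer. If it cannot be moved, put half of each cage on a thermostatically controlled pad so that mice can leave the heat. Do not simply remove all warming, because stroked mice cool readily, which shrinks infarcts and adds scatter.

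To confirm the cause, leave a probe at bedding level in an empty cage under the lamp for a full occlusion period. Then run a few animals with the restored warming, recording rectal temperature during occlusion, at reperfusion and over the next two hours. Aim for 36.5 to 37.5 °C, and give about 0.5 ml of warm saline subcutaneously after surgery.

If lesions remain large at normal temperatures, check the table's probe calibration and the new room's anaesthetic and oxygen delivery. Analyse the animals warmed under the lamp separately, repeat any treatment comparisons that relied on them, and report the deaths to the facility vet.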